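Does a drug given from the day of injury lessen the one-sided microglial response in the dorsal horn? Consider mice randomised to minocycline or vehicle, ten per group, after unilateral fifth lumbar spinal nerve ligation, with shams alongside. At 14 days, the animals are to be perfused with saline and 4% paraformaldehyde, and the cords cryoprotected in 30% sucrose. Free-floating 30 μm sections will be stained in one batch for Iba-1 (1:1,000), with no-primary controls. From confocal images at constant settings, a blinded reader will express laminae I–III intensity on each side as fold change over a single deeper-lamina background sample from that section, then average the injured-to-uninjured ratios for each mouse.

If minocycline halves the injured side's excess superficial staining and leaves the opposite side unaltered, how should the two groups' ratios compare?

Spinal nerve ligation was developed in rats, and the usual readout relies on a sizeable, one-sided territory of injured afferents being present in the sections examined. In mice, the sciatic nerve draws mainly on L3 and L4, with a smaller L5 contribution, so the responding territory may be narrower. Ligation still injures the L5 afferents, however, and microglia respond around their central terminals. Sampling beyond that territory would shrink the excess in both groups, but would erase the comparison only if most sections missed it. Matched L5 sections, with one side notched before free-floating staining, should preserve it.

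Background normalisation ordinarily relies on a reference region that is unaffected by injury or treatment. Deeper laminae may not qualify, because they contain microglia that can respond to both ligation and minocycline. Here, though, the same background value divides both sides of a section. If the injured intensity is I, the uninjured intensity is U and the background is B, then (I/B)/(U/B) is simply I/U. Even a large change in B cancels exactly. It could distort the separate fold changes for each side, but it cannot distort their ratio.

The uninjured side is therefore the effective reference. A drug effect on resting Iba-1 staining there would matter, but that side is stipulated to be unaltered.

The minocycline group should have a lower ratio, lying halfway between the vehicle ratio and 1. If vehicle mice average R, treated mice should average about 1 + (R − 1)/2. For illustration, a vehicle ratio of 2.0 would become 1.5, and 3.0 would become 2.0, while shams should remain near 1. It is the excess above 1 that halves, and that result would correctly indicate a smaller one-sided Iba-1 response at 14 days.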